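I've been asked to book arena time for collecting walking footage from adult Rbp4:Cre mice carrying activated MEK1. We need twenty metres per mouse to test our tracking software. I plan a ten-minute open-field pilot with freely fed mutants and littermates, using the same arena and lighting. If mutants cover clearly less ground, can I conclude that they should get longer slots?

These animals are defined by a supposedly selective driver. A label like that can be active in unsurveyed tissues, whose effects then get attributed to the intended cells. Indeed, Rbp4:Cre recombines in liver, and this cross enlarges it. Low activity could be systemic, so it wouldn't demonstrate a layer V defect. These mice can also die on mild rationing, which is why reaching work uses 2-4 hour fasts and 5-minute sessions.

For the liver to mislead me, though, I'd have to be assigning a cause. I'm only asking how quickly metres accumulate, and nobody is going hungry. A mouse slowed by its liver needs extra camera time just as one slowed by its cortex does.

I'll take the distances at face value and book longer slots if the mutants walk less.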